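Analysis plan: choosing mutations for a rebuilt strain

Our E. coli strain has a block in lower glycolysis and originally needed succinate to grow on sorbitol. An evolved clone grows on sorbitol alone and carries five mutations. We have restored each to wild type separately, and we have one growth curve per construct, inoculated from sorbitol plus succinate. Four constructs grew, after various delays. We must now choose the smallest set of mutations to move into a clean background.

No mutation will be dropped on the existing curves. Sorbitol in the preculture rewards new mutations that restore its use. These suppressors survive washing, so we could omit an allele that the rebuilt strain needs.

We will first replace sorbitol in plates and precultures with a substrate entering above the block by another route. Xylose plus succinate is one candidate. Because it is unvalidated here and might also reward the bypass, we will compare candidates and choose the one that supports parent and revertants, preserves the parental phenotype, and gives the least escape.

For each construct and the parent, eight verified colonies will seed separate precultures. These will be washed three times in carbon-free medium and inoculated at OD600 0.01 into sorbitol medium, with supplemented viability controls. Curves will be plotted individually for at least five days.

An allele will be retained if its revertant is viable but flat while the parent grows. Growing cultures will have the whole reverted gene sequenced, followed by retesting and genome sequencing if it is unchanged. Only uniform growth without new mutations will justify dropping an allele.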